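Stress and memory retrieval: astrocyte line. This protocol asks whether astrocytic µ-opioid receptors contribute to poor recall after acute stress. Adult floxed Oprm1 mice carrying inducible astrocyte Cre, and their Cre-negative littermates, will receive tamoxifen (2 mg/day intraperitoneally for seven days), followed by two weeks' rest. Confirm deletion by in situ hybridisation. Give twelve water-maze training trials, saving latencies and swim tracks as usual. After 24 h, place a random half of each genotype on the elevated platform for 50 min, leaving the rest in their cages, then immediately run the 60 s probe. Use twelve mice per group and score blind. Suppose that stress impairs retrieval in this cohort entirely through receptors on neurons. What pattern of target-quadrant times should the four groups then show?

If stress acts entirely through neuronal receptors, deleting Oprm1 in astrocytes leaves the responsible pathway intact.

The deletion might nevertheless alter learning, swimming or anxiety. To obscure the answer, it would have to bring unstressed mutants close to the chance level of 15 s, leaving little room for stress to act. Nothing given suggests so large an effect from an adult-induced deletion. Training latencies and tracks would expose it, and each genotype has its own unstressed comparison. Tamoxifen is given to all groups and followed by a rest period.

Some astrocyte Cre drivers also recombine in adult neural stem cells, so a few neurons could lose the receptor. Within this interval, however, those would be a small, immature population, far too few to remove a response carried by established neurons.

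Both unstressed groups should therefore favour the target quadrant, and both stressed groups should fall towards chance by a similar amount. As a rough illustration, times might be 25 s without stress and 15–18 s with stress in either genotype. The expected pattern is a main effect of stress, with no appreciable genotype effect or genotype-by-stress interaction: astrocytic deletion gives no protection.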